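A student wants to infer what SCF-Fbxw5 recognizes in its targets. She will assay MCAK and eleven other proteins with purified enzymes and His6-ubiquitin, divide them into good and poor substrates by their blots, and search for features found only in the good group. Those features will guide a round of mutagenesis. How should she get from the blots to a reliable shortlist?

**1. What is wrong with the usual sorting by ladder strength?** It can mislabel good substrates. This ligase modifies MCAK weakly with His6-ubiquitin but much faster with untagged ubiquitin.

**2. How would that affect her shortlist?** Placing MCAK in the poor group could exclude a real recognition feature. Whether the other proteins are also slowed is unsettled, so relabeling MCAK alone is insufficient.

**3. What should she do?** She should assay all twelve with untagged ubiquitin, one E2 and no-ligase controls, blot for each substrate before its plateau, and build her groups from those results.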